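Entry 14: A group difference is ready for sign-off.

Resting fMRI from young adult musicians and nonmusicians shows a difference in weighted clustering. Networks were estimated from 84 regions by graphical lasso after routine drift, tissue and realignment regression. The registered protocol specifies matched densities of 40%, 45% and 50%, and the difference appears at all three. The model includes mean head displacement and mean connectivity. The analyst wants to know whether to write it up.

A hasty review would dismiss this finding as motion artifact by applying a warning meant for sparse networks. Graphical lasso metrics are prominently related to head movement at around 5–25% density. In that range, the remedy is to regress the global signal from each regional series before estimation, because supplying it as an additional node leaves the relationship intact.

Here the sparsest graph has 40% of its possible edges. At such densities, graphical lasso alone shows few motion effects, so there is no reason to replace the registered pipeline. Global regression also carries its own risk of distorting a group contrast.

Proceed with the write-up. Confirm that each participant reached the target densities, and report the group coefficient and confidence interval from clustering ~ group + mean displacement + mean connectivity at all three. Include the customary plot of clustering against displacement, which also checks a density boundary that is approximate and thinly documented. State the conclusion for 40–50% density only, and revisit the preprocessing if sparse graphs are added later.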